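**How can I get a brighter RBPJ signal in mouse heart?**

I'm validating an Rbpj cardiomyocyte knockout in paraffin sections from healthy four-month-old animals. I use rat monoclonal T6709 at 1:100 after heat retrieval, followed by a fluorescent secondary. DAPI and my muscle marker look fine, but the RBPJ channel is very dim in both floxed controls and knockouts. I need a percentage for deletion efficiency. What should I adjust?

**Best answer:** The usual first move is to use more primary or add tyramide amplification, but I wouldn't count on either. T6709 appears to detect RBPJ in its Notch-activated state. Healthy adult heart contains RBPJ but has little Notch activity, so your controls end up resembling knockouts. Counting dark nuclei would exaggerate the deletion.

Switch to an antibody against total RBPJ. Cell Signaling's rabbit monoclonal D10A4 is one, and you may find it listed under RBPSUH. Retrieve at pH 9, block in 5% BSA, and try 1:300 overnight at 4°C, followed by an anti-rabbit secondary for an hour at room temperature. Make sure your muscle marker comes from another host.

Look for distinct nuclear signal in control myocytes and retained signal in the knockout's non-myocytes. Then score myocyte nuclei and calculate percent loss as 100 × [1 − (knockout positive fraction ÷ control positive fraction)].

Reports from other groups are mixed, so test this explanation by putting each antibody on consecutive sections from one control block.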